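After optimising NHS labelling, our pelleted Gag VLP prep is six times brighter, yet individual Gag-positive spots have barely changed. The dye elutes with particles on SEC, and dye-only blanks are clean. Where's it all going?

Most likely onto extracellular vesicles that pellet and elute with your VLPs. SEC barely separates the two, and even a minority of vesicles can take nearly all the NHS label, probably because they offer more accessible membrane protein. I'd consider these in order:

1. Vesicles and protein aggregates are taking the dye. Reanalyse your images by picking spots in the dye channel, then compare the total signal in Gag-negative objects before and after optimisation. If that has jumped, purify on a 6 to 18% iodixanol velocity gradient before labelling, and harvest in serum-free medium if possible. This cleans the prep but may not brighten the VLPs.

2. A few VLP clumps carry much of the signal. Look for very bright Gag-positive objects that your size or saturation filters rejected. Concentrating onto a dense cushion avoids the hard pellet that encourages clumping.

3. The VLPs have more dye, but imaging hides it. Rule out detector saturation with a shorter exposure. Then compare old and new preps after detergent and protease treatment. A much larger fluorescence rise in the new one suggests self-quenching, so reduce the dye. Quenching alone wouldn't explain the brighter bulk signal, though.

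The quickest bench check is SDS-PAGE of both preps at equal Gag loading, scanned for fluorescence before staining. Include mock-transfected supernatant processed identically and matched for vesicle count (total particles minus VLPs). A similar signal suggests vesicles alone explain the brightness. Gag inside intact enveloped particles should label poorly, while a strong band near 66 kDa suggests serum albumin.

From here, optimise against median dye intensity per Gag-positive spot. If that stays flat after purification, the VLPs probably have few accessible amines. A brighter fluorophore may do for detection, but for dense surface labelling, try a genetically displayed tag.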